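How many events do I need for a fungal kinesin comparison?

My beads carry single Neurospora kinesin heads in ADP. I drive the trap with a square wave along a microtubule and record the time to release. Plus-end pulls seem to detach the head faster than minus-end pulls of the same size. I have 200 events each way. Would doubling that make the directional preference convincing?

Best answer: More events cannot reveal whether the square wave's sudden loading creates the preference. That can happen with one dynein fragment, though the cause is uncertain and kinesin needs its own check. Using the same beads, fix the trap and ramp the stage both ways at 5–6 pN/s. Keep attachments beginning at zero load. At each force, multiply the measured loading rate by the rupture-force probability density, then divide by the fraction still attached. Compare these off-rates with your square-wave rates for each direction. Any mismatch means you should describe the preference as protocol dependent.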